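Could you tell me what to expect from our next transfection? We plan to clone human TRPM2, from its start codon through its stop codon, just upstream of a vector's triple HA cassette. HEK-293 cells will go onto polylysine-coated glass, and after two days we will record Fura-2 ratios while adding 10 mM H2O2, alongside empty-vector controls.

Uneven dye loading is a common concern, but taking ratios largely removes it. What caught my eye was the apparent extension next to a functional domain, since added length or charge can hinder a protein even when it arrives in the right place. When human TRPM2 reads through into triple HA, it reaches the surface but loses nearly all its peroxide response and much of its ADP-ribose current. Stopping after one copy largely repairs that.

However, the tag has to be translated to interfere, and your insert keeps its own stop codon. Ribosomes will finish before the cassette and release native channel. Go ahead as planned, and expect a clear calcium rise in transfected cells above the empty-vector background.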